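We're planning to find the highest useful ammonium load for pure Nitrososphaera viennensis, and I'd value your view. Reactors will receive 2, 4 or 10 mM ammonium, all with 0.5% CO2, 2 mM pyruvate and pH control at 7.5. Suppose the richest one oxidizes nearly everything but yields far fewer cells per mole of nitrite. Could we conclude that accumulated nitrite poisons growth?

Your treatment also changes how much is demanded of the rest of the medium. When demand rises against fixed supplies, deprivation can pass for damage done by the treatment. Mouse pups separated from their mothers and weaned early look stressed on a low-protein recovery gel but nearly normal on chow, so diet may explain what gets attributed to separation.

You could likewise convict nitrite for a shortage of pyruvate. Only your richest reactor is undersupplied, and in that recipe cells plateau at around 6 mM nitrite while oxidation proceeds. Toxicity is unlikely, since even concentrations near 20 mM slow growth only modestly. You would set the useful load too low.

These cells fix CO2, but they use up pyruvate scavenging peroxide, which probably accounts for the plateau. Provide at least one mole per two of ammonium. Using 5 mM throughout covers all three loads. Follow counts alongside nitrite to the end, and they should show cells increasing past the old plateau.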